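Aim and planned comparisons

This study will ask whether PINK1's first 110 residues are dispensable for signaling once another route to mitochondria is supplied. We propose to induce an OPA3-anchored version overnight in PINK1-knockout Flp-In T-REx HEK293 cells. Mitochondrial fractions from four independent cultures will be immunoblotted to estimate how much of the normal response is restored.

PINK1 bands arise from accumulation, whereas phospho-ubiquitin requires catalysis. In this line, OPA3-anchored PINK1 is abundant yet silent despite depolarization, which would wrongly make the missing residues look irreplaceable. Since laboratories obtain differing results, we will test it alongside wild type, with and without CCCP, scoring it active only if phospho-ubiquitin persists at depolarized wild-type PINK1 levels. Our primary construct will instead be HSP60 presequence residues 1–27 fused to complete PINK1 111–581. The endpoint will be its phospho-Ser65 ubiquitin signal divided by wild type's after 3 hours of 10 µM CCCP.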